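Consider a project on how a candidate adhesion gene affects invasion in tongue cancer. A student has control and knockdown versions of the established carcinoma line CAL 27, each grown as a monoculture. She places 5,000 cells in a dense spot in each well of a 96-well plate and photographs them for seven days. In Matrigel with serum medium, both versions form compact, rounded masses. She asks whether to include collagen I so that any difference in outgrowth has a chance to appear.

Add collagen I and carry out the usual invasion assay. Fibrillar collagen gives carcinoma cells a substrate resembling the stroma they invade, whereas Matrigel alone often keeps them compact.

Collagen becomes a liability in dense patient cultures that carry their own cancer-associated fibroblasts. Those cells are activated by it, pull on the fibres and can wreck the gel in about five days. Such cultures are better placed in pure Matrigel at 4 mg/mL, with invasion driven by equal parts of complete endothelial growth medium and fibroblast-conditioned medium. This student's wells contain only a carcinoma line, so there are no fibroblasts to cause that failure and no reason to prepare the special medium.

Neutralise the collagen on ice, blend it with Matrigel and try a few concentrations with the control cells. Choose one that permits measurable outgrowth, then use the same gel batch, cell number and medium for both versions. Compare the invaded area in independent repeats, and measure proliferation alongside it so that slower growth is not mistaken for weaker invasion.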